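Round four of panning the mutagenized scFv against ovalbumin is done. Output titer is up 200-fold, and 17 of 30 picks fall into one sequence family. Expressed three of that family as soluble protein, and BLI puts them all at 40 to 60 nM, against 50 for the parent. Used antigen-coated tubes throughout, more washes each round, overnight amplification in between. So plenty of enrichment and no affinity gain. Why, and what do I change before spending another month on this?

Most likely, your panning selected for avidity and growth. On densely coated tubes, phage rebind and those displaying multiple or dimerized scFvs hold on regardless of affinity, so extra washes barely discriminate. Overnight amplification then rewards clones that grow or display well. Less likely, the library contains few improved variants.

I would change the selection as follows.

1. Restart from the round one output or original library, since round four has lost much of its diversity. If using a phagemid, rescue with ordinary helper phage to keep display mostly monovalent.

2. Bind in solution to lightly biotinylated, monomeric ovalbumin, then capture on streptavidin beads for five to ten minutes. Try 20 nM, 2 nM and 0.5 nM over three rounds. Deplete on bare beads first, and block with biotin-free BSA rather than milk.

3. Add off-rate competition from the second round. After binding, add 1 µM unlabeled ovalbumin before capture. Start with about five parent dissociation half-lives, calculated from your BLI data, which probably means minutes rather than hours.

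4. Limit growth bias by expanding phagemid outputs on plates with 2% glucose at 30 °C, and stop after two or three rounds.

5. Run parent phage and a no-antigen control alongside. Titers should drop, so judge progress by fractional recovery relative to these controls, and ease off if you approach background.

6. Rank about 90 clones by BLI off-rate using periplasmic extracts, including rare families. Confirm the best as monomers purified by size exclusion, since dimers can look deceptively tight.

While preparing antigen, screen the 13 picks outside the dominant family and a plate from round two. Any slower off-rates would show that better clones were present but not favored. Sequence some unselected clones too, to check the mutation load and look for the family's shared mutations. If you used error-prone PCR, these could have been common before panning, even if the template's sequence looked clean.

If two competitive rounds give neither better recovery than parent nor slower off-rates, the library is probably the limit. Rebuild by soft randomization of CDR H3 and L3, aiming for at least 100 million transformants.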